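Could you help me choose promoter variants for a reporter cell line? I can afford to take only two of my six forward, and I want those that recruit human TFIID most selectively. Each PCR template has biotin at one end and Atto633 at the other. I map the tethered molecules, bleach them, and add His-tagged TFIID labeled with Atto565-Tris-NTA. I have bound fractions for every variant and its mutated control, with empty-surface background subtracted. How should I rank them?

Before ranking, check whether the Atto633 contributes to those fractions. It has been reported to attract Atto565-Tris-NTA, producing false binding exactly at DNA positions. Empty-surface subtraction misses this, and bleaching leaves dye remnants attached. With true binding p and an independent artifact fraction a, you observe p + (1 − p)a, which compresses selectivity ratios and can reorder them.

1. Put an NdeI site about six bases from the labeled primer's 5′ end, confirming that no template has another.
2. Map each variant and its control in one field by sequential loading, with fiducial beads and minimal bleaching.
3. Digest in the chamber with the lasers off, for long enough that spot loss plateaus in a pilot.
4. Wash, reimage, correct drift, and exclude spots that still fluoresce.
5. Add TFIID, score the saved positions, and rank the variant-to-control ratios with their uncertainties.

The evidence is qualitative and covers one dye pair, and sticking after bleaching is unproven. Start by comparing cut and uncut control DNA with both labeled TFIID and free label. If cutting changes nothing, rank your existing data.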